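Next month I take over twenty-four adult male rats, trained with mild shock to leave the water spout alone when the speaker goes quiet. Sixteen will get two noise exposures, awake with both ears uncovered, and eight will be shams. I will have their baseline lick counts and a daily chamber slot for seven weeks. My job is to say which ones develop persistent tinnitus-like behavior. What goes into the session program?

Above all, I'll carry the final training shock forward unchanged for everyone: the same current, at most half of silent licks, ten per session maximum. Removing it seems protective, but many exposed rats keep licking through weeks of this daily schedule while shams remain suppressed. With spaced, shock-free testing, even shams overshoot the baseline cutoff, though that evidence is thin.

My eight shams will share every testing day. In weeks five to seven, if they hold the cutoff, I'll count exposed rats consistently above it in any band. If they don't, their range for those days becomes my reference.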